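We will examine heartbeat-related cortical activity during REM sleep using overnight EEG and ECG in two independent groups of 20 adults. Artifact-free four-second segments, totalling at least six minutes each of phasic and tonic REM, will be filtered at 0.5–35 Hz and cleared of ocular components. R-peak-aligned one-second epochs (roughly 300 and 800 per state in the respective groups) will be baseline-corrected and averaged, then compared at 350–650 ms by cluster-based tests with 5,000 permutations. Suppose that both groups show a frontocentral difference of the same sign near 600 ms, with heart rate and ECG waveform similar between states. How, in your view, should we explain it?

I start by asking what separates phasic from tonic REM besides the processing of heartbeats. Background rhythms differ, and a finite average never removes them completely. With roughly 20 µV of background EEG, I estimate a residue of about 1.2 µV per person after 300 epochs and 0.7 µV after 800, falling to roughly 0.25 and 0.15 µV across 20 people. That matters for detecting a small response, but does it create a bias? Activity unrelated to heartbeat timing has arbitrary phase at the R peak, so greater power adds variance without favouring either sign, and the permutation test accounts for that scatter. Chance residues are unlikely to reproduce the sign, latency and location in an independent group. Averaging around shuffled triggers would check this directly, and I would expect the difference to vanish.

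Next I wonder whether the cardiac electrical field really cancels on subtraction. It would fail to if the waveform changed, or if different beat intervals moved neighbouring beats into the baseline or test window. Here, both heart rate and ECG waveform are similar, and 600 ms normally falls after the T wave and before the next P wave at sleeping heart rates. That leaves little room for a cardiac artifact of the required size.

Eye movements are the other obvious asymmetry, especially frontally. But their residue would need to survive ocular correction and keep a consistent polarity and timing relative to the heartbeat. Movements in varying directions, at most weakly coupled to the cardiac cycle, are unlikely to do that.

I would therefore explain the result as a replicated difference in the late heartbeat-evoked potential, most likely reflecting different cortical processing of cardiac signals in phasic and tonic REM. Its sign alone would not tell me which state processes those signals more strongly, nor would its scalp location identify the generator.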